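Fluorescent cathepsin probes are meant to tag active proteases through a reactive group. In serum-grown cells, however, non-quenched Cy5 probes also label albumin, for unknown reasons, even with that group disabled. A probe-free sample cannot expose this. Removing an entire reagent never tells us which of its parts produced a signal.

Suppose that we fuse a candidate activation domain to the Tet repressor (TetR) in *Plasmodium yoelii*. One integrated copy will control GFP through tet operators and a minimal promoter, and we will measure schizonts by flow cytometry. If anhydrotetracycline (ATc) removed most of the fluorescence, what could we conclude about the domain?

ATc releases the entire fusion from DNA, so effects of either part vanish together. The domain corresponds to the reactive group, and TetR to the remaining probe. In the related *P. berghei*, TetR can drive such a reporter unaided. If it does here, which is only a suspicion, the domain will be overrated.

We could conclude that expression is ATc-repressible, with the domain's contribution undetermined. Albumin can be excluded by its position on a gel, but all GFP looks alike, so this baseline needs its own line. Integrate one copy of TetR alone, matching locus, promoters and reporter, and confirm comparable protein levels. Claim activity only if the untreated fusion significantly exceeds that line across independent experiments.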